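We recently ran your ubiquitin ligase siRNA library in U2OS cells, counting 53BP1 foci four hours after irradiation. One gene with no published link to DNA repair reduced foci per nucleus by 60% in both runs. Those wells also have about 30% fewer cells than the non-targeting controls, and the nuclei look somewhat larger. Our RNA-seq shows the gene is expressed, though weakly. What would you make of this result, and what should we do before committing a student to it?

I wouldn't commit a student yet. My best bet is an off-target effect, since repeating the same reagent reproduces its artifacts, and weak expression adds to the suspicion. In order of likelihood:

- The siRNA's seed may repress a known factor. Check RNF8, RNF168, MDC1 and 53BP1 levels, and their 3' UTRs for seed matches.
- Fewer cells with larger nuclei suggest accumulation in S/G2, and 53BP1 foci are weaker on replicated chromatin. Compare foci at matched integrated DNA intensity in your existing images, checking segmentation as you go. Do this first, since it's free.
- The gene may really promote 53BP1 recruitment.

Next, test three new siRNAs individually at about 5 nM, or a complex pool at 1 to 3 nM, alongside the original. Measure knockdown by qPCR, pulse with EdU, and stain for 53BP1 and gamma-H2AX without irradiation and at one and four hours, with RNF168 knockdown as your positive control. Normal gamma-H2AX with reduced 53BP1 in G1 cells points to a recruitment defect.

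If the new reagents knock down equally well but leave foci intact, drop the gene. If they reproduce the effect, try rescue with an siRNA-resistant cDNA, including a catalytically dead version, or use CRISPR if expression is difficult. Allow about two months. A clean rescue would justify the project.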